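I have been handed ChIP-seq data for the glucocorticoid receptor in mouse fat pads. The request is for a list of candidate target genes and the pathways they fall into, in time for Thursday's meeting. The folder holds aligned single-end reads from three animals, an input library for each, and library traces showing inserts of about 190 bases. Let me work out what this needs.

The pathways depend on the genes, and the genes depend on the peaks. My reflex is to give MACS2 the input and move on. But the input then sets the local background, and wherever it runs too low, noise passes as binding. I could get several times more peaks and a list padded with bystander genes.

So I'll call each animal twice, with and without `-c`, holding `--nomodel --extsize 190 -q 0.05 -g mm` constant, and remove blacklisted regions. Repeating at `-q 0.01` will show how many calls are borderline.

Then I'll separate shared peaks from those unique to each run, since strong sites would flatter any pooled check. Does each group rise above its ChIP flanks? Does it carry the receptor's motif more often than matched random regions?

If the input's additions mostly fail, I'll annotate the no-control peaks, minus obvious input pileups. If it adds convincing sites or mainly removes artifacts, it stays. Evidence for this problem is narrow, so these files must decide. I'll confirm that Fkbp5 survives and report every count.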